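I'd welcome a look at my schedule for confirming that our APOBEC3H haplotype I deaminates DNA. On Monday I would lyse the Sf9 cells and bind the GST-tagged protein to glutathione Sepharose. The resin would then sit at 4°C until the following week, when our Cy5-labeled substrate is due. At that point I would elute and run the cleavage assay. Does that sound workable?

Your protein would be stored and then eluted before it ever met DNA, and both steps cost you signal. Elution matters most: this Sf9 fusion works on glutathione resin, but its eluate has no detectable activity. Bound enzyme also weakens over time at 4°C.

Use the resin itself as soon as it is washed. Suspend it at 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Your substrate should be single-stranded, with thymine just before its sole cytosine. Add it to 100 nM for two hours. I would begin with 18 µL of slurry and 2 µL of 1 µM substrate at 37°C, though those settings may need adjusting.

Next use uracil DNA glycosylase and mild alkali, in that order, so that edited DNA runs shorter on a denaturing gel. Resin bearing the inactive E56A mutant checks for contaminants, while uracil-containing DNA checks the readout.

Postpone the lysis until the substrate arrives, and go directly from washing to the reaction.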